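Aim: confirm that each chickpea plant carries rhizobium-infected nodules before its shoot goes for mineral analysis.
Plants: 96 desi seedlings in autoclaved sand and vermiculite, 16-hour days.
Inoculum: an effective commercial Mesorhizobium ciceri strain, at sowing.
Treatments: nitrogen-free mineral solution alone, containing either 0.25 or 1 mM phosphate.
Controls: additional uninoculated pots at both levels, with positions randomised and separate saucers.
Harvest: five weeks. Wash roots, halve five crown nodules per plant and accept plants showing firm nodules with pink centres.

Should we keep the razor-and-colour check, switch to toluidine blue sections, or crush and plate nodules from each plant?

A chickpea seed germinating in autoclaved sand and vermiculite meets a compatible, effective Mesorhizobium as soon as its root emerges. The earliest infections form near the crown, and with no nitrogen in the solution, there is no nitrate to suppress them. As seed reserves run down, the nodules fill with bacteroids and produce leghaemoglobin. By five weeks under long days, crown nodules should be well developed and generally still active.

The lower phosphate treatment might reduce nodule number or size, but 0.25 mM is unlikely to prevent nodulation or make the interiors unreadable. Chickpea nodules are indeterminate, so an older one may have a pale tip and a greenish base, but halving exposes the pink zone between them. Examining five also keeps one senescent nodule from deciding a plant's fate.

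A false acceptance would require something uninfected to look firm and pink inside. Root swellings and empty nodules lack the leghaemoglobin-rich centre, and the plain mineral solution contains no hormones or other additives likely to induce them. Desi plants can make anthocyanin, but surface pigmentation is distinguishable from colour confined to the central tissue of a cut nodule. Stray rhizobia could produce real nodules, yet those would still satisfy the stated aim, while separate saucers limit their spread and uninoculated pots at both phosphate levels would reveal general contamination.

At harvest, the nodule stays intact through root washing, and its interior is seen as soon as the razor opens it, leaving little opportunity for the colour to fade. The shoot can then go straight for drying. Toluidine blue sections would show infected cells directly, but would add days of processing across 96 plants to confirm what the pink tissue already indicates. Crushing and plating would add surface sterilisation and incubation, and colonies could come from surface survivors or other endophytes. Neither cellular detail nor recovery of the strain is needed to accept a shoot.

The razor-and-colour check answers the question being asked and should be kept as written.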